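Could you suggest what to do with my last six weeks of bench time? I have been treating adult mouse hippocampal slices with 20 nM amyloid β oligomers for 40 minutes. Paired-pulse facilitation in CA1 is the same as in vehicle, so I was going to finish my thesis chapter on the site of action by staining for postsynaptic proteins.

Spend those weeks first on FM1-43 or pHluorin imaging, comparing oligomers with vehicle. Unchanged facilitation leaves release an open question, since it can go up at doses like yours and down at higher ones. AMPA receptors desensitized at rest might disguise a rise, and imaging avoids relying on them. That idea lacks replication, and findings conflict on whether desensitization ordinarily reduces facilitation. As a secondary experiment, block it with 100 µM cyclothiazide in both arms, keeping parallel slices without the drug to check its effect over the same period.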